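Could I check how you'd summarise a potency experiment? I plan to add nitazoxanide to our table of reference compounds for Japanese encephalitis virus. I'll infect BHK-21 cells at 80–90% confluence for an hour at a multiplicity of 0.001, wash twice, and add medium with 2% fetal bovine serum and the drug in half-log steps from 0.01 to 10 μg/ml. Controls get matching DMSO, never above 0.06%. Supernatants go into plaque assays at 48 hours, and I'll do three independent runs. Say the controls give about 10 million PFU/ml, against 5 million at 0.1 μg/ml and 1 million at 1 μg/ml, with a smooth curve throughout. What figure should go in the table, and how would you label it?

If this entry later proved wrong despite good DMSO controls, the likeliest blind spot would be the health of the drug-treated cells. Nitazoxanide can disturb mitochondrial energy metabolism, and fewer or sicker cells make less virus. Low serum also leaves more of the drug unbound.

To explain your midpoint, though, that damage would have to matter at 0.1 μg/ml, only about 0.33 μM. Overt toxicity generally needs roughly tens of micromolar, and nearly confluent cells in 2% serum have little growth left to lose. Small effects can compound over several infection cycles, but general toxicity is still an unlikely cause of halving at this dose. It is more credible at 10 μg/ml, about 33 μM, so I wouldn't let that point drive the fit. A matched 48-hour viability series on uninfected cells would check this and supply a selectivity index.

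Drug carried into the plaque assay would also escape the vehicle controls. However, counting titres of millions of PFU/ml means diluting roughly ten thousandfold or more, which leaves far too little to suppress plaques.

On your numbers, I would enter an EC50 of about 0.1 μg/ml (0.33 μM), labelled "50% reduction in infectious virus yield; BHK-21 cells, MOI 0.001, drug added after adsorption, 2% FBS, 48 hours, titrated by plaque assay", with the virus strain. Add the EC90 of about 1 μg/ml (3.3 μM), which is useful because a tenfold drop is easier to measure than a twofold one. Fit each run as percentage of control yield, since the midpoint of a log-titre curve is a different quantity, and report the geometric mean and spread of the three estimates. The conditions belong in the label because this is a multicycle yield value, which need not match a plaque-reduction or high-multiplicity EC50.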